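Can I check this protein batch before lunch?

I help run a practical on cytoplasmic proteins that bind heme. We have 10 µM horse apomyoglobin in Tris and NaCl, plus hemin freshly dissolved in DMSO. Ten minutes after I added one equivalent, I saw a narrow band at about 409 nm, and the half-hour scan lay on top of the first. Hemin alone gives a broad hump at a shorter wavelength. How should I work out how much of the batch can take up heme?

Go straight to an ordinary titration, placing most of your points around one hemin per protein. The position of the bend gives you the concentration of working sites.

A short assay can mislead with some suspected heme carriers. TANGO2-family proteins, for instance, may show nothing with ferric hemin for over four hours, and they merit a six-hour comparison with and without reductant first. You have apomyoglobin, which takes up ferric heme promptly, as your overlapping scans confirm. That extra work is unnecessary.

Set out tubes containing 10 µM protein and 0, 2, 4, 6, 8, 10, 12, 15, 20 or 30 µM hemin, with the same amount of DMSO in each. Make a second row without protein. The zero-hemin tubes supply your protein-only control and buffer blank.

Leave both rows covered at about 20 °C for ten minutes, then record 300–600 nm spectra against the blank. From each mixture, take away the protein-only spectrum and the matching hemin-only spectrum. Graph what remains at 409 nm against added hemin.

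Draw lines through the rising portion and the final portion, and read off where they cross. A crossing near 10 µM is consistent with a fully active batch binding 1:1. Divide the crossing concentration by your protein concentration to estimate the active fraction, remembering that errors in either stock carry into the answer.

If you prefer a fit, use ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with S = P + H + Kd. H is total heme, and P is the total site concentration, which you can let vary. Don't quote the fitted Kd, because myoglobin binds far too tightly to measure it this way.

Finally, treat a known nonbinding protein the same way. For an independent check, measure tryptophan quenching and correct it for the light that heme absorbs. All of this should fit into a morning.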